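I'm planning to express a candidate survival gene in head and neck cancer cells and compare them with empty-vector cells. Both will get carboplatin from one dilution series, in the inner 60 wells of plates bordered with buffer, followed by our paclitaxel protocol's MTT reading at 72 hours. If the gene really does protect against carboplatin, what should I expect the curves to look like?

Best answer: People will warn you about evaporation at the plate edges, but your buffer border takes care of that.

Look instead at where your readout time comes from. An interval suited to one response may expire before another gets going, and lateness then passes for lack of effect. Worm researchers can mistake certain double mutants for quinine-insensitive by testing them when single mutants respond, although they turn hypersensitive after a longer wait.

You are waiting for the empty-vector cells to die. Carboplatin probably leaves them arrested but metabolically active for days, so they may convert MTT much as protected cells do. You might see a rightward shift, but you could also see almost none and abandon a good candidate.

Overlap at 72 hours is compatible with substantial carboplatin resistance. Support for that comes from one ovarian model, so check it in your line by running 120-hour exposures alongside, three times independently. Neat replicates or a paclitaxel shift can't substitute. Seed lightly enough for five days' growth, add lower concentrations, and read a plate at dosing to correct for growth differences. If early reading is masking protection, the IC50 ratio should widen at 120 hours.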